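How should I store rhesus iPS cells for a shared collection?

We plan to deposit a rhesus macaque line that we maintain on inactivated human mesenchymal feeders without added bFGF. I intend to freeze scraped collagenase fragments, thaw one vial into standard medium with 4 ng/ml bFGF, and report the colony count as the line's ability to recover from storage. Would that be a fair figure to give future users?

Best answer: That figure could blame the line for losses caused by its handling. Human H1, H9 and DF19 cells, grown on adipose mesenchymal feeders in 20% knockout serum replacement without added bFGF or ROCK inhibitor, yield more colonies when frozen as Accutase single cells than as scraped collagenase fragments. Adding bFGF reduces recovery of those single cells. Whether macaque cells follow suit is an open question, so compare before depositing.

Freeze matched wells, some dissociated with Accutase and some harvested your usual way. Thaw equal fractions of each onto your feeders, in triplicate wells with bFGF and triplicate wells without it. By day 12, while colonies are still separate, count the undifferentiated, alkaline phosphatase-positive ones and estimate their combined area. This picks a protocol without explaining why it wins. Check karyotype and pluripotency markers on both sides of the freeze.

If both preparations recover badly, troubleshoot first. Leave out bFGF only if doing so raises yield without extra differentiation. Deposit single cells if they give more colonies and at least equal area, and otherwise deposit fragments.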